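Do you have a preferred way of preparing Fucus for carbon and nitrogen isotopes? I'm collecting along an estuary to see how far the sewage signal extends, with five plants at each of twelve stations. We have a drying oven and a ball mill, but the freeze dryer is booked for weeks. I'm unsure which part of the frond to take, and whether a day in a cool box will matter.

I'd oven dry it, which is fine for both isotopes, as is a day in a cool box if the plants are drained, dark and chilled.

1. Collect one species at a consistent shore height, within a few days, including a reference station far from the outfall.
2. Pool several vegetative tips per plant, taking the last 1 to 2 cm for recent growth. Avoid receptacles and keep plants separate.
3. Wipe off epiphytes and rinse briefly in deionised water. Skip acid, which can shift nitrogen values.
4. Dry at 60 °C to constant weight, usually 48 hours, freezing any backlog.
5. Mill finely, cleaning between samples, and weigh about 2 to 4 mg into tin capsules, confirming the amount with your lab.

Get an effluent δ15N value too, since treatment affects the signal.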